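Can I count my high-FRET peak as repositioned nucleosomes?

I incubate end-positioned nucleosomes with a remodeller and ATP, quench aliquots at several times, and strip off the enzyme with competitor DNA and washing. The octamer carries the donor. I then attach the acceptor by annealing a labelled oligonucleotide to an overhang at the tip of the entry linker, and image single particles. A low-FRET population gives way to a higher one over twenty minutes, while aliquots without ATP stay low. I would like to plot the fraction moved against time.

Yes, the usual population analysis suits this experiment, because you add the acceptor after sliding has finished.

Entry-side labels become a concern when the motor has to pull them into the core. The dye may get in the way, producing rises and resets that are really failed attempts. Findings vary between labs and the direct evidence is slim, so anyone remodelling prelabelled DNA should check it against unlabelled material on a native gel. Your DNA had no dye on it while it moved. You also removed the enzyme before imaging, so a FRET increase from bound remodeller is not at issue.

Keep one donor labelling class, exclude particles without an active acceptor, and build a histogram for each time point. Fit the two populations using shared peak positions across the series. The fraction moved is the high-peak area divided by the sum of both areas. Plot this against quench time with the no-ATP series alongside, and describe it as the fraction repositioned far enough to give the higher FRET value.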